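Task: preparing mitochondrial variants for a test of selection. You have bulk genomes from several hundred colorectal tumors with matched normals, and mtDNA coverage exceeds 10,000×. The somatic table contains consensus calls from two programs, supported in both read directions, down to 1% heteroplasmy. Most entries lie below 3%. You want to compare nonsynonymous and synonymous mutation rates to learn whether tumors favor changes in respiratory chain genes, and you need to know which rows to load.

Load the calls above 5%, and add lower ones only after their substitution spectrum passes the checks below. A table dominated by low fractions may be largely artifact. Errors have never been under selection, and transversions alter proteins more often than transitions do, so they can mimic selection or mask it.

Your filters do not rule this out. Coverage leaves systematic error intact, programs share mistakes, and errors can occur in both directions. An error can also land just above the cutoff in a tumor and just below it in the normal.

1. Assemble a trusted set. Require both programs, more than 5% in the tumor, less than 1% in the normal, and two or more supporting reads on each strand. Remove positions 513–525 and 3105–3109.
2. Chart its substitutions by strand and flanking bases. C>T should dominate the heavy strand and T>C the light strand. Chart the control region on its own, since the pattern flips there.
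3. Make matching charts for 1–2%, 2–3% and 3–5%. Give this step the most care. Look for lost asymmetry and growing transversions, above all T>G, which a screen for oxidative C>A will miss.
4. Estimate each bin's minimum artifact share as roughly (p − r)/(1 − r), with p the suspect substitution's fraction in that bin and r its fraction in the trusted set. This presumes that the true spectrum does not change with heteroplasmy.
5. Extend the input downward only if every bin you add looks like the trusted set. Check burden and recurrent positions against independent cohorts, if available.
6. Run the selection test, state its threshold, and list abnormal lower calls as unresolved, without extrapolating from them.

The 5% default rests on limited evidence and discards some real mutations. Your charts may support 1%. If selection among rare variants is the question, first confirm a subset in independent, error-corrected libraries.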